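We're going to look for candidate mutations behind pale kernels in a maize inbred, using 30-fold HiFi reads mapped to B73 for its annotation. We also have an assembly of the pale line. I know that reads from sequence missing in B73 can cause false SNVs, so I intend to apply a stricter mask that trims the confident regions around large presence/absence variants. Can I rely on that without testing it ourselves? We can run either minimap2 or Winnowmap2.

No. Stricter masking is an untested remedy, and a mask only decides which calls you look at. Reads with no one-to-one place in B73 can still align within whatever you retain. With ordinary confident regions, false SNVs can outnumber true ones in maize, so measure what your mask achieves.

First, build a truth set from your assembly with dipcall and the asm5 preset. Limit it to one-to-one regions and validate it against your reads' k-mers with Merfin.

Second, simulate reads from that assembly at about 10-fold and 30-fold. Use PBSim3 with ten passes and templates averaging 12 kb, followed by ccs. Set aside a filtered copy holding only reads with over half their bases originating in one-to-one regions. This copy shows what precision is attainable with the troublesome reads largely gone.

Third, map both copies across all of B73 with both aligners. Make minimap2 with pbmm2 parameters your working choice. Winnowmap2 does equally well in diploid humans, but scores lower in plants against minimap2-based truth. If a gap outlasts filtering, check settings and truth-set bias before settling the choice.

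Fourth, call with GATK HaplotypeCaller at ploidy 2, removing calls with quality by depth below 2, or below 5 for single-base indels. Score one chromosome with RTG vcfeval, keeping SNVs and indels apart, and report precision P, recall R and F1 = 2PR/(P+R). Filtered recall will sit below the normal diploid level.

Finally, compare precision. If it remains poor after filtering, turn to the truth set, dosage errors and indel artifacts. If it recovers, rescore the unfiltered calls under your stricter mask. Adopt the mask if precision approaches the filtered value, and otherwise try a closer reference and benchmark that. When you rank the kernel color candidates, move clustered SNVs beside large presence/absence variants down the list, even when their reads have mapping quality 60.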